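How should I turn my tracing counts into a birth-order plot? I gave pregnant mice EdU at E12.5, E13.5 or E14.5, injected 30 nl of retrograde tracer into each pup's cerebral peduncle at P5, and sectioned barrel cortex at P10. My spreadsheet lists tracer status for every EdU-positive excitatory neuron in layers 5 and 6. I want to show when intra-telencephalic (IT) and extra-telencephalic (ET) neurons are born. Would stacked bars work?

**Best answer:** They would, but you first need a positive label for IT neurons. Small peduncle injections mainly label E13.5-born cells and miss nearly all E12.5-born cells. Those early cells also lack callosal labeling, so counting them as IT can reverse your apparent birth order.

In new pups, saturate the corpus callosum at P5, while IT neurons still have their transient callosal axons. Use 0.5% fluorescent cholera toxin B at 1.0 and 1.4 mm behind bregma, 0.5 mm lateral. Spread about 460 nl per site over depths of 1.05–1.35 mm, no faster than about 9 nl per second. In pilots, confirm that tracer is confined to the tract after two hours.

Count the opposite hemisphere at P10, accepting brains with labeling in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. For each layer and birth date, plot the tracer-positive share of EdU-positive excitatory neurons as IT. The remainder are only presumptive ET. Add a second color subcortically in some pups, and give cells missed by both routes their own bar segment.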